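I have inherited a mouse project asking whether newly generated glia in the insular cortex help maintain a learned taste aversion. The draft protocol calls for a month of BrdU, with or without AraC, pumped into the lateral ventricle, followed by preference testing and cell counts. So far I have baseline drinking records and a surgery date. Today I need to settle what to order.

Counts after ventricular BrdU reflect where the drug went as well as where cells divided. In rats, both drugs seem to act mainly near the ventricles, so my lateral target could escape both. That evidence is thin, and mice need their own check.

I'll inject BrdU intraperitoneally in both groups and pump only AraC or vehicle. Before testing behavior, I'll calculate 1 − (mean AraC count ÷ mean vehicle count) for the insula and a periventricular control. If only the control drops, I'll need to validate local infusion or change targets.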